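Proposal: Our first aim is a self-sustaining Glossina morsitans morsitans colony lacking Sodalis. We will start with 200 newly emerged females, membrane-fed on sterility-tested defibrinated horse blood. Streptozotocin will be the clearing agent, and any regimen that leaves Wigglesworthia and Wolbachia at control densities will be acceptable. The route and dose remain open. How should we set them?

Review: Contaminated blood often ruins new colonies, but your sterility testing addresses that.

I am less comfortable with the acceptance rule, which measures something necessary for breeding in place of breeding itself. An animal can retain every partner it depends on and still be injured by the chemical used to remove another.

Your rule would approve doses that leave both symbionts intact inside sterile mothers. Those 200 females could give at most 200 pupae in their lives, before any losses at emergence or screening.

The range to avoid has to be known rather than deduced: 2.5–20 µg/ml in blood withers the ovaries and halts deposition after cycle one without lowering Wigglesworthia, probably because the fly itself is poisoned. Specify 0.5 µg/ml in every meal, about every 48 hours from emergence, with no injections. This maintains fecundity and gives Sodalis-free offspring. Mate at three to four days, continue dosing, and save all pupae by cycle. Extend the acceptance rule to require offspring negative by qPCR and culture, and larvae per surviving female comparable to untreated controls through at least the second cycle.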